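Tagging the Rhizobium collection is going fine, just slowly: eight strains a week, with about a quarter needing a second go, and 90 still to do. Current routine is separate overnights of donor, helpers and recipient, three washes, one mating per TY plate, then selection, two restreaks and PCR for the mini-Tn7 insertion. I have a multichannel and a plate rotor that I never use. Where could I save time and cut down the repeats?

The biggest saving is to prepare the E. coli once per batch and run spot matings in a multichannel layout. I'd aim for 24 strains a week, which covers the rest in four overlapping batches plus one for repeats.

1. Group recipients by growth rate and start them in deep-well blocks, giving slow growers an extra day or two. Aim for OD600 around 0.4 to 0.8, since uneven culture age is a likely cause of repeats.
2. Spot the remaining strains on your selection medium now. This reveals natural resistance, so you can change the dose or marker before wasting a mating.
3. Grow one flask each of donor and helpers to mid-log. Wash each once to remove antibiotics, then combine equally as a master mix. Recipients grown without antibiotics only need concentrating.
4. Use the plate rotor, at around 3,000 × g for 10 minutes if the rotor and blocks allow. Pipette off the supernatant, as mucoid strains pellet loosely.
5. Mix roughly equal amounts of each partner, concentrate about tenfold, and spot 10 to 20 µL on well-dried TY. Agar in 24-well plates keeps strains apart. Mate overnight at 28 °C, including an E. coli-only control.
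6. Resuspend and run neat, tenfold and hundredfold dilutions down one selection plate per strain. Freeze the remainder in glycerol, so a low yield only means replating.
7. PCR two or three colonies per strain from the first restreak, and take only positives through the second. Keep both restreaks, because E. coli can hide in the slime.

Include a previously successful strain in each batch, and let the type of failure guide the repeat. For no colonies, try a 48-hour mating and plate everything. For background growth, tighten selection. For resistant colonies with no band, check that your glmS primer matches that strain before mating again. Save persistent failures for individual filter matings or electroporation at the end.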